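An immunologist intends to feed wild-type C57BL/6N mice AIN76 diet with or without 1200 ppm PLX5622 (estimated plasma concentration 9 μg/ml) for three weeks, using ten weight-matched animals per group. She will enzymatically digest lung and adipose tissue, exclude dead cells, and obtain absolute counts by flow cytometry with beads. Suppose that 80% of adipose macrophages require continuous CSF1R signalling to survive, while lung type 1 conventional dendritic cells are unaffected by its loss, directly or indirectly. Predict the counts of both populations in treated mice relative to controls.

Three weeks of this dose should sustain CSF1R blockade long enough to remove the dependent macrophages, leaving about a fifth. What else might the drug do? I think first of FLT3, a related kinase that type 1 conventional dendritic cells need, so independence from CSF1R would not automatically protect them.

A plasma level of 9 μg/ml is about 23 μM, which looks high. However, PLX5622 is heavily protein-bound, so I roughly estimate a free concentration of a few tenths of a micromolar or less. It favours CSF1R over FLT3 by roughly twentyfold or more, and competition from cellular ATP generally raises the concentration needed above that in enzyme assays. Substantial dendritic cell loss would require strong, sustained FLT3 inhibition. Slight inhibition is possible, but that much seems unlikely at this exposure.

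Then I go through the handling. AIN76 can affect adiposity, but both groups eat it. Digestion can clip surface markers and leave macrophages trapped among floating adipocytes, while washes and tube walls lose more cells. Those losses should be broadly proportional in both groups. Dead-cell exclusion removes preparation casualties, with most drug-killed cells long since cleared. Beads cannot correct earlier losses, but they prevent macrophage depletion from inflating the dendritic cell result as percentages would. I see nothing likely to change either ratio much.

I predict adipose macrophage counts of about 20% of control, and lung type 1 conventional dendritic cell counts approximately equal to control.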